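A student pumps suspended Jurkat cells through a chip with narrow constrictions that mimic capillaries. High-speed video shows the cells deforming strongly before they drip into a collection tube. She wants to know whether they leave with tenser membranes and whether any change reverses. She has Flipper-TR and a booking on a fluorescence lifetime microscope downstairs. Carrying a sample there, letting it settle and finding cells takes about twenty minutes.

**1. Why might imaging the collected cells live mislead her, and what should she do instead?**

The membranes may relax within minutes, so a real response could vanish before her first image. She should stain the cells alive and fix them at the outlet. Although the probe responds reversibly and paraformaldehyde leaves most lipids mobile, lifetime differences can survive fixation, with stretched cells still reading higher. The delay between constriction and fixative matters most.

**2. How should she prepare and measure the samples?**

She stains with 1 µM probe for 40 minutes at 37 °C before loading the chip. She fixes one aliquot untreated, one immediately on exit and one after ten minutes of recovery, adjusting that interval with a time course.

She also puts stained cells in full-strength and half-strength phosphate-buffered saline, about 274 and 137 mOsm. She fixes this pair while the shocked cells are still swollen, preferably maintaining each buffer's strength. Every sample receives 4% paraformaldehyde for 15 minutes at room temperature and two rinses.

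She settles the cells on poly-L-lysine-coated glass and images their equators at a consistent time after fixation. For each membrane she fits I(t) = A1·exp(−t/τ1) + A2·exp(−t/τ2) and reports the component carrying most photons, normally the longer. She also inspects the maps for patches that averaging would hide.

**3. What can she conclude?**

The swollen control must read above the isotonic one. Otherwise, a null chip result is uninterpretable, and she must fix sooner or arrange live imaging. A rise at the outlet that fades with recovery is consistent with transiently increased tension, although lipid composition also affects lifetime.

She should compare only identically fixed groups and never derive absolute tension from a live calibration. Evidence for the approach is narrow and the fraction of signal retained is unknown. Staining after fixation, permeabilization, other fixatives and long storage remain unvalidated.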